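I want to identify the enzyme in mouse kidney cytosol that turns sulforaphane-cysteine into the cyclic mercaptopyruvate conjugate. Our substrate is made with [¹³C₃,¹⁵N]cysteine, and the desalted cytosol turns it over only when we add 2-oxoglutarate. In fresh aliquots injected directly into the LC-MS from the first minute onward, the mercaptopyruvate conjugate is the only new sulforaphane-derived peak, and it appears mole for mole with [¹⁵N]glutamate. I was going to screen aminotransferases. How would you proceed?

Go ahead with the aminotransferase screen. This product can mislead when it is seen only after purification, because a 4-amino analogue that retains the cysteine nitrogen can turn into it during workup. Your fresh, short incubations contain no such analogue, turnover needs a keto acid, and the nitrogen is accounted for in glutamate. Transamination is the right reading.

1. Establish a range of times and protein concentrations over which product formation is linear. Include pyridoxal phosphate and 2-oxoglutarate, and run boiled cytosol, substrate-free and acceptor-free blanks.

2. Preincubate the cytosol with about 1 mM aminooxyacetate, leaving out the added pyridoxal phosphate in this test and its control. Inhibition supports an enzyme that uses this cofactor, although it will not tell you which one.

3. Separate the cytosol by ion exchange and then size exclusion. Assay every fraction, and keep track of total activity so that you notice losses or a second active peak.

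4. Identify the proteins in the active fractions and their inactive neighbors by proteomics. Rank the aminotransferases by how closely their abundance follows the activity.

5. Express and purify the leading candidates. Confirm that each is active on a known substrate, then test your conjugate alongside an empty-vector preparation. The right enzyme should give both the cyclic product and labeled glutamate.

6. Measure initial rates across a range of conjugate concentrations, and compare keto acid acceptors. Prepare substrate solutions fresh, since these conjugates can release the free isothiocyanate on standing.

7. Immunodeplete the best candidate from cytosol, using a nonspecific antibody as the control, and add the purified enzyme back. The activity lost and restored shows how much that enzyme contributes.

Report the assignment for kidney cytosol under your assay conditions. Its importance in the living mouse would need a separate test.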